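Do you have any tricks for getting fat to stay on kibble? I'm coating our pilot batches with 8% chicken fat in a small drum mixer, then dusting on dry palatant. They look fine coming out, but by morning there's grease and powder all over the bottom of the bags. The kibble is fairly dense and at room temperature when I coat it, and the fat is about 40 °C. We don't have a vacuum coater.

Warm the kibble before coating. Fat at 40 °C thickens quickly on cool pieces, so it sits on the surface and later rubs off with the palatant. Dense kibble may also lack the pore space for 8%.

1. Bring the kibble to 50 to 60 °C, or coat it straight from the dryer, and heat the fat to about the same temperature.

2. Spray or drizzle the fat in two or three portions, tumbling gently for a few minutes after each so it soaks in.

3. Add the palatant once the wet shine has gone but the surface is still tacky, then tumble for another minute or two.

4. Cool in thin layers before bagging to prevent condensation.

To find the kibble's limit, coat small warm batches at 4, 6 and 8% and leave them overnight on paper towels. If only the higher levels bleed, porosity is the constraint. You can then expand the kibble more, usually with higher screw speed or less extrusion moisture, or settle for less coating. If total fat is fixed, move about two percentage points into the mix, bearing in mind that internal fat reduces expansion.

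If the formula allows, replacing about a quarter of the chicken fat with beef tallow also helps, because it sets firmer at room temperature.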